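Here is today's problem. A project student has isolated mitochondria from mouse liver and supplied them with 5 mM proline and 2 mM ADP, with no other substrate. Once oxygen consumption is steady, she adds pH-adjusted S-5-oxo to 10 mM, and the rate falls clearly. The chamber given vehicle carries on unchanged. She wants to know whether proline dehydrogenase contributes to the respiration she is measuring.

Most of you would compare the two chambers, note that a proline dehydrogenase inhibitor slowed respiration, and answer yes. Here, that is the right reading.

When would this compound mislead you? It would do so if you saw no response and declared the enzyme uninvolved. Mouse kidney mitochondria keep respiring on proline at essentially their usual rate in 10 mM S-5-oxo, although they use the enzyme. There you need the older inhibitor, tetrahydro-2-furoic acid, which acts in kidney and liver alike. We have that distinction from just one laboratory, so validate your inhibitor whenever you change organs.

Now look at her material. It is liver, where this dose works at this proline concentration, and she has a clear response. There is no negative result to explain.

So she proceeds normally. She calculates fractional inhibition as one minus the treated rate divided by the vehicle rate, repeats with independent preparations, and reports that her results support a contribution from proline dehydrogenase. She has no reason to switch inhibitors.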